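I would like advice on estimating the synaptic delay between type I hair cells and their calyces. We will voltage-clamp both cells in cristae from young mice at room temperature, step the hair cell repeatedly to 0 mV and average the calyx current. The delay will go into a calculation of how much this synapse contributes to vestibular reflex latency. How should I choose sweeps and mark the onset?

Choose sweeps by the hair cell electrode. In this preparation, an unsealed pipette can still evoke fast, time-locked calyx currents that mimic nonquantal transmission, so a crisp onset may give you an artifact's delay.

Before and after each run, switch off leak subtraction and whole-cell cancellation. Confirm a seal over 100 MΩ, membrane capacity transients and, unless you have blocked them, voltage-gated currents. K+-free filling solutions need this too, as their safety is unestablished.

Average only the runs that pass both times, and measure from the command step to the calyx current's departure from baseline.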